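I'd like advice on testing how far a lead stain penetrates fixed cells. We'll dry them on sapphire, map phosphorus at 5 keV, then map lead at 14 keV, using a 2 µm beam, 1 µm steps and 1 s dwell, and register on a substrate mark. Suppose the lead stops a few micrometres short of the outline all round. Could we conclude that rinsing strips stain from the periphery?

You would be inferring a chemical difference from the sizes of two images taken one after the other. That works only if making the first image leaves the object intact, since a smaller object also gives a smaller second image.

Even fixed, dried cells can contract during a 5 keV scan, probably through radiation damage, although experience varies between labs. A cell stained right to its edge would then give a lead map that sits inside its earlier outline. Your substrate mark would align perfectly, and you might rework a good rinsing protocol to cure a margin that is really bare sapphire.

To make the result interpretable, collect lead at 14 keV first, keeping full spectra, and leave 5 keV until last, with as short a dwell as gives an outline. Check for contraction on your setup by photographing each cell before and after. Then extract zinc from the first scan, if the signal allows. Lead stopping short of that simultaneously recorded edge would support a stain-poor margin. If the zinc and phosphorus edges differ by more than about 2 µm, measure from zinc or the initial photograph.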